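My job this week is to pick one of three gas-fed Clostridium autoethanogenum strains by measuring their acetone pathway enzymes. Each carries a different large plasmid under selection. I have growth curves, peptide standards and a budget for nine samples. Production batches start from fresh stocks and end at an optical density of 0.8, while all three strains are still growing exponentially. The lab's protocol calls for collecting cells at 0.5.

Sampling in mid-exponential phase is standard, and its weakness is that strains can diverge by stationary phase, with plasmid expression fading despite selection. That matters when production continues as growth stops. Our batches end while cells are still growing exponentially, so a sample at 0.5 represents the cells that make our acetone.

I will follow the protocol as written, taking three cultures per strain at 0.5 under the same antibiotic and pH conditions. I will sum the pathway enzymes per microgram of soluble protein and check that ranking against final titers.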